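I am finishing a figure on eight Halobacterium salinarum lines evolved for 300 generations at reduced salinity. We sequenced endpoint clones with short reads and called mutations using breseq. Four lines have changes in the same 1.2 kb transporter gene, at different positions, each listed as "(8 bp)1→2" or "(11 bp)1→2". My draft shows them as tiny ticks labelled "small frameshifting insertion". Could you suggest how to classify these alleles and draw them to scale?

Classify them provisionally as insertion sequence events. Halobacterium elements duplicate targets of about this size, and breseq can list that duplication without the intervening element, so your ticks may be a hundredfold too small. Size alone is uncertain evidence. Check for clipped reads entering opposite element ends, amplify across each site beside the ancestor with several kilobases of extension, and Sanger-sequence both ends. Where confirmed, draw the element between two target copies, interrupting the gene. Add the element and one target to the ancestral length: a 1.4 kb element makes your gene about 2.6 kb.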